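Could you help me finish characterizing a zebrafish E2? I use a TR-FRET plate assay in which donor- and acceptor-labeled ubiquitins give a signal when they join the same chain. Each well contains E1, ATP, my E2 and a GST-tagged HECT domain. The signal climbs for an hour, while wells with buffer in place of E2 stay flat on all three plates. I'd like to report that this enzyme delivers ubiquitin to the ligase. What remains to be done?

Your buffer wells lack both the E2's chemistry and the protein itself. A truncated HECT ligase can make chains in the presence of an unchargeable E2 yet stay silent without it, and a plate reader would count those chains too. Evidence for this is limited to a HUWE1 construct, so check your own.

1. Mutate the catalytic cysteine to alanine, because serine can still accept ubiquitin. Purify the mutant identically and verify folding.
2. Incubate each E2 form at 2.5 µM with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer, without ligase, for up to ten minutes at room temperature. On a nonreducing gel, only wild type should gain a band about 8.5 kDa higher, which reduction removes.
3. Repeat the plate with both forms at equal concentrations.

Claim delivery if wild type charges and the signal needs its cysteine. If mutant wells also climb, transfer remains unresolved, so try less enzyme or full-length ligase.

Should your E2 be Ubc13-like, charge it alone, assay with and without its variant partner, and blot for monoubiquitination and free chains before calling it inactive.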